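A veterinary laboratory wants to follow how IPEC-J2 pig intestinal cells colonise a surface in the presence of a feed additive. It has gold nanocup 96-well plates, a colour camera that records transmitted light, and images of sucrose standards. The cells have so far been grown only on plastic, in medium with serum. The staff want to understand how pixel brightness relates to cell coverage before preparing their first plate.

Light passing through a nanocup excites a field that fades within a small fraction of a cell's height. Material inside that field changes the refractive index and hence the transmitted intensity. Approximately,

signal ∝ N × A × exp(−h/L),

where N is the number of attached cells, A is the contact area per cell, h is the gap beneath them and L is the sensing depth.

Leaving the gold bare seems to minimise h, but rounded, loosely held cells have little contact area. A very thin, positively charged film attracts and spreads them while occupying little of the field. For Caco-2, this favours polyethyleneimine (PEI) at 100 µg/mL over bare gold with serum, poly-L-lysine or collagen IV. Light seeding lowers N, so Caco-2 reads sparsely at 10,000 cells per well and stably at 20,000.

Those settings come from one line on one platform, and other laboratories report mixed results. For pig cells, proceed as follows.

1. Compare the three coatings with bare gold. Titrate PEI across 0–1,000 µg/mL and cell number around 20,000, scaled to well area. Choose the lowest concentration that saturates the signal with consistent replicates and healthy cells.
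2. If PEI performs best, apply 50 µL of sterile solution per well, blanks included, for two hours at 37°C. Wash twice with sterile water to remove toxic free polymer.
3. Equilibrate in warm medium containing the additive and record a cell-free baseline, because film and medium also contribute to the index.
4. Replace this with the chosen cell number in 100 µL of matching medium. Image every 15 minutes for 72 hours.
5. In the channel most sensitive to sucrose, subtract mean cell-free background from every pixel. Track covered area and amplitude.
6. Check that blanks stay flat and confirm coverage by staining.

Include uncoated additive wells, since PEI might bind a charged additive or conceal its effect.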